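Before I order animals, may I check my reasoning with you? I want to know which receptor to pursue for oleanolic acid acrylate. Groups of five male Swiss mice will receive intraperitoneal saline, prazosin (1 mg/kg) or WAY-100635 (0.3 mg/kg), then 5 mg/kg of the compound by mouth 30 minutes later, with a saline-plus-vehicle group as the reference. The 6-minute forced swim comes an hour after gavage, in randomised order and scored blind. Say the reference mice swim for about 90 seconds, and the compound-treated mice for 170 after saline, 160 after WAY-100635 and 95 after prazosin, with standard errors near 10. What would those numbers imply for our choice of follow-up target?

If this experiment sent you after the wrong receptor, the likeliest unseen step would be prazosin reducing swimming by itself, through sedation or low blood pressure, since no group receives it alone. To explain the whole reversal additively, though, it would have to remove about 75 seconds, taking otherwise untreated mice from 90 to around 15. That is unlikely at 1 mg/kg, a conventional dose that usually changes baseline immobility little. A prazosin-plus-vehicle group would be a useful confirmation.

WAY-100635 could also give a false negative if blockade wore off, but 0.3 mg/kg of this potent antagonist should be adequate over 90 minutes.

The compound adds 80 seconds of swimming. Prazosin removes 75, about five times the 14-second standard error of a difference, whereas WAY-100635 removes only 10, which is within noise. I would therefore pursue α1-adrenergic signalling and give 5-HT1A lower priority, although a small contribution remains possible. The result would show that the effect needs α1 receptors, so follow with α1 binding and functional assays, plus noradrenaline uptake, to learn whether the compound acts on them directly or upstream.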